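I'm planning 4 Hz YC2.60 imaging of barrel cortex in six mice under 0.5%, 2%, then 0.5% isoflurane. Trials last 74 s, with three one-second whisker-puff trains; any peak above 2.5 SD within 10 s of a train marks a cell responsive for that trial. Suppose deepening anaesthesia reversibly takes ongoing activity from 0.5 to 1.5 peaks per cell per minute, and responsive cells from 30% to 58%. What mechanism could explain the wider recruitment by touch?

Your rule counts any peak within a response window, whether or not the puff caused it. Three 10 s windows cover 30 s of each 74 s trial, and a single peak is enough, so the first thing to work out is how often ongoing activity alone would qualify a cell.

Treating spontaneous peaks as roughly random in time, 0.5 per minute gives an expected 0.25 peaks in those 30 s. The chance of at least one is 1 − exp(−0.25), or about 22%. At 1.5 per minute, the expected count is 0.75 and the chance is about 53%. That is a rise of roughly 31 percentage points with no touch response at all, against your rise of 28.

You can estimate the truly responsive fraction as (observed − chance)/(1 − chance). Under light anaesthesia, that is (0.30 − 0.22)/0.78, or about 10%. Under deep anaesthesia, it is (0.58 − 0.53)/0.47, or about 11%. Bursting and unequal rates among cells would lower the chance figures somewhat, so these are rough estimates, but they are essentially the same.

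These numbers therefore give no evidence of wider recruitment by touch, and no sensory mechanism is needed. Tripling the ongoing rate puts more spontaneous peaks into your windows. Recovery at 0.5% doesn't distinguish the explanations, because chance detections fall again as soon as the ongoing rate does.

To test recruitment, interleave puff-free trials at each depth and score them with identical windows, giving each cell its own measured chance rate. Shorten the window to about 1–2 s from train onset, which still provides four to eight frames, and require stimulus-locked responses above that cell's chance rate across repeated trials. Compare the corrected fractions within each of the six mice. Only an increase that survives this would call for a circuit explanation.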